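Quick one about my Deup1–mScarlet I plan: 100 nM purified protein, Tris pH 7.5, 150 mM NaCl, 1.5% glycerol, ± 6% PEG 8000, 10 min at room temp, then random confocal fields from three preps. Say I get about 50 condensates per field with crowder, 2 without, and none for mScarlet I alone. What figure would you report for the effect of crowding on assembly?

The first thing I notice is that you already get a couple of condensates per field without PEG. That suggests Deup1 can assemble by itself at 100 nM in near-physiological salt, and that the crowder is strengthening an existing tendency. The blank mScarlet I control indicates that the behaviour depends on Deup1.

PEG is not perfectly inert, so I did wonder whether its chemistry could be responsible. For that to overturn your reading, direct contacts with PEG would have to supply most of the drive to assemble. But 6% PEG 8000 is an ordinary crowding condition, around the concentration at which the polymer coils begin to overlap, and excluded volume is substantial there for a long, self-associating coiled-coil protein. It pushes in exactly the direction you see. Weak chemical interactions may affect the size of the response, but any crowder gives a figure specific to its size and concentration, and naming the condition takes care of that.

I would report about a 25-fold increase in condensate number with 6% PEG 8000, from roughly 2 to 50 per field. Put the raw counts beside the ratio, because a small denominator makes it imprecise: a baseline of 1.5 or 2.5 would give about 33-fold or 20-fold. Average the fields within each prep, show the three paired prep means, and calculate the spread with n = 3. Keep the field size, imaging height and detection threshold the same throughout, and describe the measurement as a count of condensates.

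For the text, you could write: “Crowding with 6% PEG 8000 increased the number of Deup1–mScarlet I condensates approximately 25-fold, from about 2 to about 50 per field, after 10 minutes at 100 nM protein, whereas mScarlet I alone formed none.”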